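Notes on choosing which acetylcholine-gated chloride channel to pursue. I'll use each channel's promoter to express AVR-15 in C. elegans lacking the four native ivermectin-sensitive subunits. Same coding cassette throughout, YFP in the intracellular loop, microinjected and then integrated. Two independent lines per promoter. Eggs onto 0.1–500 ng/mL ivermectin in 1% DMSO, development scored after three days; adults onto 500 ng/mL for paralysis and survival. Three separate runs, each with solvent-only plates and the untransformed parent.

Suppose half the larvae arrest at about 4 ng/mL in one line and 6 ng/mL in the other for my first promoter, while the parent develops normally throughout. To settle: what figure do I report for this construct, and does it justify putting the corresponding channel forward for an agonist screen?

Ivermectin has a molecular mass of about 875, so 4 and 6 ng/mL correspond to roughly 4.6 and 6.9 nM. Both lie well inside the tested range, and the parent tolerates about a hundred times more. A 1.5-fold difference between independently integrated arrays is small beside that window.

One concern is that the drug might run out or arrive too slowly. A 10 mL plate at 5 ng/mL holds about 50 ng. A few hundred young larvae occupy roughly a millionth of that volume or less, so even thousandfold accumulation would barely deplete it. Three days also allows ample uptake after hatching. Binding to bacteria or plastic may lower the free concentration, so the figure should be described as nominal.

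The YFP insertion could impair assembly or gating. However, the large intracellular loop of these channels often tolerates insertions, and an impairment would ordinarily reduce sensitivity. Arrest at nanomolar concentrations in two lines, with a resistant parent, shows that enough functional channel is made. The solvent plates would reveal toxicity from the transgene alone.

The remaining concern is what the surrogate represents. Multicopy arrays can express more channel than the native gene, and ivermectin opens AVR-15 very persistently. An agonist of the native acetylcholine-gated channel might produce a smaller or more transient current. This could shift potency considerably, so the figure cannot predict a future compound's potency, but it leaves intact the finding that chloride conductance in these cells can stop development.

The figure to report is an EC50 for larval arrest of about 5 ng/mL, or roughly 6 nM, with the individual line values of 4 and 6 ng/mL and the parent's value given as above 500 ng/mL. Provided the YFP pattern matches the channel's expected expression, this justifies putting it forward for an agonist screen. The adult results will indicate whether paralysis or killing can also be expected.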